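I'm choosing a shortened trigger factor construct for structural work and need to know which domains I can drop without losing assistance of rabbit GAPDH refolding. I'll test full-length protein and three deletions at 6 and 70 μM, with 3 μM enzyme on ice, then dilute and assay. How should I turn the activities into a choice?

Base the choice on late slopes. Full-length trigger factor delays assembly of largely folded GAPDH monomers, more so at higher doses, so initial rates understate your reference and could make a useful domain seem dispensable. The deletions may or may not share this lag.

Record until each trace stops accelerating, and divide its steepest straight slope by that of equivalent native enzyme. High-dose yields can remain low, so supplement half of a lagging low-dose sample to your highest carryover. If its final slope decreases, equalize carryover. Then choose the smallest construct that preserves full-length recovery.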